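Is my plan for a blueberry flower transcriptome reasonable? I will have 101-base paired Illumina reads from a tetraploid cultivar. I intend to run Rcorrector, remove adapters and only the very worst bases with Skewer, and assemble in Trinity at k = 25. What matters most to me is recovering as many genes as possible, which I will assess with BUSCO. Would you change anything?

Your plan is fine. Light Skewer trimming causes trouble when blueberry reads like these go into SOAPdenovo-Trans at k = 25, where BUSCO recovery drops to around half of what strict Trimmomatic trimming gives.

You are using Trinity, though. Like Trans-ABySS, it tolerates a light trim and usually returns slightly more genes with one. Cutting harder would improve most other measures of assembly quality, but your priority is gene recovery. Go ahead and correct the reads, run Skewer gently, assemble with Trinity and score the result with BUSCO.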